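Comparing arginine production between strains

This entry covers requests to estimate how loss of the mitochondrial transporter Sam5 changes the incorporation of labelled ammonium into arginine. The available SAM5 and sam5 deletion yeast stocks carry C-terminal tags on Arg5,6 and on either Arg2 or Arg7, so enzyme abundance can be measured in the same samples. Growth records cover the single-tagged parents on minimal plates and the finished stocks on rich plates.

1. Hold the labelling until each tag pair passes in each genotype. Tags tolerated singly on Arg2 and Arg5,6 can jointly cause arginine auxotrophy. Deleting SAM5 can relieve this while making the Arg7 and Arg5,6 pair fail, so an apparent transporter effect could depend on your tags.
2. Gather untagged, single-tagged and double-tagged strains for both genotypes. Exempt none on structural grounds, because the Arg2 pair can fail although Arg5,6 cleavage should leave the Arg2-binding kinase untagged.
3. Wash the cells and spot tenfold dilutions from OD 0.5 on rich medium and on minimal medium with and without 1 mM arginine. An arginine requirement unique to the double implicates the combination. Confirm it in independent isolates, as the existing evidence comes from plates in one background.
4. Count liquid minimal doublings as log2(final OD / starting OD), then redilute. Continued growth excludes reliance on stored nutrients.
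5. If a pair fails, measure incorporation in matched untagged or validated single-tagged strains. Feeding arginine would repress and inhibit the very synthesis you were asked to estimate.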